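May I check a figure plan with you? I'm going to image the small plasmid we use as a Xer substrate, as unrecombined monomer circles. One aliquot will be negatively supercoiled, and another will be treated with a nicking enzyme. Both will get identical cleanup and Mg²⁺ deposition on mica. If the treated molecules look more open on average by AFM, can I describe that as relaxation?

Your circles are unrecombined, so each is a single ring with nothing linked through it. The case to worry about is the small right-handed catenane that Xer produces, which can look more open supercoiled than nicked after Mg²⁺ deposition. Small unlinked plasmids behave in the familiar way, opening up on average when nicked, provided the deposition is matched as yours will be. Compare whole populations, and don't be surprised if the supercoiled circles show fewer crossings than expected. If the treated sample is more open, describe it as relaxed.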